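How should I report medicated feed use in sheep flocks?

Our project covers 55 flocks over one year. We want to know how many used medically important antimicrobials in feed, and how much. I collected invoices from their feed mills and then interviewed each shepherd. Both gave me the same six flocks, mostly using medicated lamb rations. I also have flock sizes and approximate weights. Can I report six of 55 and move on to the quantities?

Treat six as a minimum until you have seen the veterinary records. If a shepherd collects premix from the clinic during an outbreak, no mill invoices it. Months later, the shepherd may have forgotten it or may not think of it as medicated feed. Your two sources then agree because both missed that flock.

1. Ask every practice serving each of the 55 flocks for prescriptions and sales records, including handwritten prescriptions and older ones still valid. This step matters most. Also ask the shepherds specifically about outbreaks and anything from the vet that went into feed or milk.

2. Link each prescription to a mill delivery, a clinic sale or no purchase. Never call one unfilled before checking clinic sales.

3. Work backwards from deliveries too, since some may have no prescription on file. Count every flock with a purchase or reported use in any source, and list unfilled prescriptions separately.

4. Calculate grams of drug as kg of feed × mg/kg ÷ 1000. Where feed quantity is missing, use animals × treatment days × daily intake, with intakes appropriate to sheep. Prorate to your study year and divide by ewe-years.

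5. Confirm that the days describe treatment and not how long the prescription was valid. Check whether lamb numbers mean those present or those reared annually, and ask for missing figures.

6. Compare flock-level amounts between sources using Lin's concordance coefficient and Bland–Altman plots. Analyse medically important drugs separately, because ionophores can swamp them in totals.

You could be missing something like half the users. That figure comes from limited dairy evidence, so let the clinic records establish your own gap and do not simply double the count. Remember too that buying a drug does not prove it was fed. If the practices decline, report "at least six flocks" and explain that both sources may miss direct veterinary sales.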